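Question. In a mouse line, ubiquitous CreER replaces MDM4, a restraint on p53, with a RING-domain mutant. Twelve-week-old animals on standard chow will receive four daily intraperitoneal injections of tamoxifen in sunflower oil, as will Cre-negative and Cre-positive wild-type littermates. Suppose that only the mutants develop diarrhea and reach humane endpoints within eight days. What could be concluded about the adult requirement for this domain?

Model answer. The procedure that creates the genotype is also a physical stress, and the genotype is likely to amplify stress responses. In such designs, damage may require both at once. Controls receive the procedure without the sensitivity and stay well, so the whole effect gets credited to the gene.

Here every mutant has oil in its abdomen just as its p53 is loosened. The result would show that mutants cannot tolerate this induction, but calling the domain essential might overstate its importance.

With E3-dead MDM2, intraperitoneal tamoxifen can make a survivable genotype look lethal, probably by stressing the gut as p53 accumulates. The same doses under the skin are tolerated and recombine comparably. For MDM4 this is only a suspicion, to be tested by comparing both routes at matched doses in a few mutants and Cre-positive wild types. Weigh daily, examine the gut 5 and 10 days after the first dose, and measure switching by allele-specific PCR. If subcutaneously dosed mutants stay well with equal recombination, the early lethality depends on the route.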